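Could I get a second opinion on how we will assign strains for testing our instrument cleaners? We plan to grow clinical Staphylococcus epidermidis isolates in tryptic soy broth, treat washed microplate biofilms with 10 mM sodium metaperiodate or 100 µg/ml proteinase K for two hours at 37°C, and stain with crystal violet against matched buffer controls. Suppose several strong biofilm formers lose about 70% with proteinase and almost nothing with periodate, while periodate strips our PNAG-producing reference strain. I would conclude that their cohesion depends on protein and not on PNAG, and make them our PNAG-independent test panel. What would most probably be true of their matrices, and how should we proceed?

Losing about 70% of the stain to proteinase K, against matched buffer, is good evidence that protein holds these biofilms together or anchors them. That is plausible in S. epidermidis, where Aap and Embp can support accumulation without PNAG, whereas strongly PNAG-dependent biofilms generally resist proteases. Washing losses are covered by the buffer controls, and inactive periodate is ruled out by the stripped reference strain.

The less secure step is treating periodate resistance as proof that PNAG is dispensable. Periodate opens the sugar ring between carbons 3 and 4 but does not directly cut the 1,6-linked backbone, so oxidation need not cause detachment. It also creates aldehydes that can react with protein amino groups. A matrix requiring both PNAG and protein could therefore stay attached after oxidation and still fall apart with proteinase, although labs differ in how often PNAG-dependent biofilms resist periodate, and some see no resistance. A reference dominated by PNAG would not reveal this, and crystal violet reports only retained biomass.

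Extracellular DNA might contribute too, but that would not undermine a classification based on independence from PNAG. Nor would carrying the ica genes, since carriage does not establish a structural role. The mixed matrix is thus the only alternative that would put an isolate in the wrong panel. Dispersin B can distinguish it, because this enzyme hydrolyzes the PNAG backbone without oxidizing it.

These matrices are very likely protein dependent, and most are probably PNAG independent, although some may contain PNAG. Before fixing the panel, run one dispersin B treatment in the same assay, including the reference strain. Keep the isolates that remain attached while the reference disperses, and classify any that respond to both enzymes as mixed.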